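Dear colleague,

The edge of a rat retina has few ganglion cells, and it is just where the dissecting scissors take tissue off. What reaches the slide therefore has too few cells in total and too many per unit area.

Lipid chemists meet something similar when they shake an extract with hexane to remove fat. Some ceramides depart in the hexane while phospholipids stay, so the cleaned extract has a different composition. Each preparation takes a selective bite out of its sample.

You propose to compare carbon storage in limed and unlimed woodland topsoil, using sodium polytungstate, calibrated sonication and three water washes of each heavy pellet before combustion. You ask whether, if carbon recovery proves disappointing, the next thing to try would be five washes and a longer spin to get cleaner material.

Your wash water is the hexane, and mobile organic matter is the ceramide. The heavy pool will come out too small. Acidic soil may lose less, though the evidence is thin, so you could also misjudge the effect of lime.

Please go down to no washes. Three already strip about a tenth of total soil carbon after a sodium-based separation, and more tend to take more. Unlike the chemist's fat, your salt can stay. Verify that the powder carries no carbon or nitrogen, draw off the liquid, and dry the pellet at about 50 °C. Weigh and grind it, salt and all, then multiply that mass by the measured concentration so that the dilution cancels.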